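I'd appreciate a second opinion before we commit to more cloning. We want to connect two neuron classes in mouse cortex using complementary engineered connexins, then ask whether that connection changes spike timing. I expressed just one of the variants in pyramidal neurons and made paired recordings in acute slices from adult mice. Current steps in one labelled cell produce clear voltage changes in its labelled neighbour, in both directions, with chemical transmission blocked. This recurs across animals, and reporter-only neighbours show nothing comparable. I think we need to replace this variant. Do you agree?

Yes, redesign it before running the timing experiment. Expressing it alone couples the very neurons you need to keep separate, which could change their synchrony without any contribution from the intended connection.

I would advise waiting if you had seen the self-coupling only in frog oocytes, because that result does not always hold in mammalian cells. Your recordings come from the target neurons in the target species. There is no difference of host to appeal to, and a clean result in a cell line would not overturn them.

Here is how I would proceed.

1. Quantify the present coupling as a benchmark. Divide the steady voltage change in the neighbour by that in the injected cell, and decide how small this coefficient must be for your experiment.

2. Build replacements and image their localization, so that you do not mistake a trafficking defect for improved specificity.

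3. Screen docking in mixed HEK293FT cultures carrying green and far-red fusions. Count dual-labelled singlets as a percentage of transfected cells. Allow about six replicates each for self, partner, Cx36 and Cx43 pairings, and include incompatible controls and your current variant.

4. Confirm promising replacements in Cx43/Cx45 knockout cells, initially with about ten pairs per condition. From −45 mV, step one cell between −160 and +70 mV. Compare current at the greatest voltage difference with untransfected knockout pairs by rank-sum tests, correcting for multiple comparisons. Require partner coupling with both self-pairings at background.

5. Repeat your slice recordings for each member of the new pair. This matters because behaviour can miss weak coupling, and docking screens cannot rule out coassembly with native Cx36.

6. Run the circuit experiment with untreated mice, intended-pair mice and mice expressing each variant in both classes. Only the intended pair should shift timing.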